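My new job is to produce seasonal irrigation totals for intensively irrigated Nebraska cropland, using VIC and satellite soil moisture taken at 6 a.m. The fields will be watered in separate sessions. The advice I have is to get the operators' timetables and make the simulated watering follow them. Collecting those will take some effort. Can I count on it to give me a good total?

Yes, I can count on it to remove most of the timing bias. In VIC simulations of this setting, the true timetable typically leaves about 15% or less with satellite-like noise and sampling. Assuming nonstop watering would put me about a third high for twice-weekly sessions and about half high for daily morning ones, because the model needs extra water to reach the same wetness. I would never spot that in the weekly correlation.

Since results differ from lab to lab, I'll check how much it buys in my setup. I'll simulate equal water with and without the timetable and take the difference in mean overpass moisture. Dividing by Δmoisture/Δirrigation, from one more run at another total, converts that into an approximate irrigation error.

The timetable won't cure noise, so I'll use windows of about 24 days. It won't cure a model–satellite offset either, so I'll look for one on comparable unirrigated land.

The effort is justified. I'll request the hours and days first and write them into every particle.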